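At a glance, you might declare a redesigned plant immune receptor a failure. Its recognition domain has been swapped, yet the old target still comes down with it from an extract. In fact the switch can be successful, because the rest of the receptor maintains that association without triggering immunity.

You might equally decide that a plant mutant passes RNA normally between cells, because a silencing RNA from its veins still whitens the surrounding leaf. But the RNA probably detours through sap and relatively unharmed channels. In each case, something left intact covers for what was lost.

Now let us try a scheduling problem.

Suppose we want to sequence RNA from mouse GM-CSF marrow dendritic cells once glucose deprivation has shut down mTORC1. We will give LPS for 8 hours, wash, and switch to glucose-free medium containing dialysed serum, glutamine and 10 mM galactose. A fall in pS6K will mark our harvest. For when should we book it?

That pS6K band is our pulled-down protein, our whitened leaf, and what keeps it there is respiration. In galactose these cells stop making nitric oxide, which frees their mitochondria to supply ATP. AMPK stays quiet and mTORC1 carries on. You could wait through the next day and conclude that glucose doesn't matter.

So fix the medium before the calendar. Giving galactose is a different experiment from lowering glucose. Use 0–2 mM glucose, with no replacement sugar, and book the harvest about 20 hours after the switch. Before sequencing, verify that the cells are viable, that pACC, our AMPK readout, is up, and that pS6K has dropped towards the level seen with 20 nM rapamycin.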